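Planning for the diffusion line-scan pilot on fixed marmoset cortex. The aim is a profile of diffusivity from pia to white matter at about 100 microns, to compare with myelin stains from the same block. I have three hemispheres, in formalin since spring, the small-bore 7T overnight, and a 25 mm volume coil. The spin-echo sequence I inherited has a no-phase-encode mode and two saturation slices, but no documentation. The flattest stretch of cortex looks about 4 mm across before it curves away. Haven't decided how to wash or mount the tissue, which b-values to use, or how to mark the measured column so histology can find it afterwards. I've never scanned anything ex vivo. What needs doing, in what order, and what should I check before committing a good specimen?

Start washing one hemisphere now, and debug the sequence on a phantom meanwhile. Formalin shortens T2, so allow two to three weeks in refrigerated PBS with 0.05% azide, changing it every few days until T2 plateaus.

Use agar for the phantom. Image with phase encoding and saturation on, confirm that the bands leave a 1 mm strip, then switch encoding off. Close the gap to measure leakage, aiming for under 5% of the line signal. Check diffusion scaling in water, about 2.0 µm²/ms at 20 °C.

Rehearse everything on your worst hemisphere. Blot it, wedge it in a tube of Fomblin or Fluorinert, remove bubbles and allow several hours to reach bore temperature. PBS also works, but adds leakage signal. Centre a 1 by 1 mm column on the flat patch, perpendicular in both planes, since 6 degrees of tilt blurs about 100 microns.

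Start with TR 2 s, minimum TE, and b of 0, 1500 and 3000 s/mm² in 12 to 30 directions, since fixed tissue diffuses slowly. Interleave b0 scans to track drift. If averaging cannot deliver an SNR of 10 at the highest b, widen the column or borrow a surface loop.

Before scanning, cut two small notches flanking the patch, then locate the column against them on a 3D image. Ink them afterwards and section in that plane.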